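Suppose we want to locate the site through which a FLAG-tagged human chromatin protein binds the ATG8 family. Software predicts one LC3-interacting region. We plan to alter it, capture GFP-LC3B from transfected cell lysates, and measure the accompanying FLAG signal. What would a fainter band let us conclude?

Each band reports binding to one bait, and humans have six ATG8 paralogs. These can respond differently: in LMX1B overexpressed in human cells, alanines at motif positions 0 (aromatic) and +3 weaken LC3B binding while four paralogs bind almost normally. One faint band therefore cannot establish loss across the family, so we need six baits. Deleting −1 through +8 weakens all six in LMX1B, so that second mutant is worth building here. We will compare both mutants with wild type on every bait, and search elsewhere unless one greatly reduces every wild-type interaction.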